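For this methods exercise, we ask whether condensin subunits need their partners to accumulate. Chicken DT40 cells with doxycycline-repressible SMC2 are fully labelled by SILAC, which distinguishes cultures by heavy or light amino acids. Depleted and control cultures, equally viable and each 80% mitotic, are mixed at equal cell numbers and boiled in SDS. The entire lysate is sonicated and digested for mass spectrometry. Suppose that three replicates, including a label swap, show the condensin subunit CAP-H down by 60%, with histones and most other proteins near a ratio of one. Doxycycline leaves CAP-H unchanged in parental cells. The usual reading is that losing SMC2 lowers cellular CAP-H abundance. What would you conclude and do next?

Let's start from the ratio of 0.4 and ask what it takes to get it. CAP-H has to be in the cells, enter the lysate, be cut into peptides and be detected beside its counterpart from the other culture. Could any later step change while the amount per cell stays put?

My first thought is location, since CAP-H without SMC2 should fail to load onto chromosomes. In a chromosome preparation or a cleared extract, relocation or aggregation could look like loss. But these are whole cells, boiled in SDS and sonicated, with nothing discarded, so displaced protein still gets counted. The cultures are also mixed before lysis, which means they share subsequent handling losses.

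What about the peptides themselves? I know CAP-H is phosphorylated in mitosis, and a modified peptide drops out of the unmodified signal. Both cultures are 80% mitotic, though, so a cell cycle difference is a poor explanation. SMC2 loss could alter particular sites, but a protein ratio normally draws on several peptides, and most would have to shift together to fake a 60% fall. That seems remote.

Then there is the denominator. Unequal mixing or dying cells should move many proteins, yet viability matches and the histones and most others sit near one. A labelling bias would have reversed with the swap. Doxycycline could have its own effect, except that it leaves CAP-H alone in parental cells.

So I can't find a credible way to separate this number from cellular abundance, and I'm confident in the usual reading. Losing SMC2 lowers CAP-H by about 60% in these largely mitotic cells, which means CAP-H needs its partner to accumulate normally. Degradation of unassembled protein is my guess at the mechanism, although reduced synthesis would give the same result, and our question doesn't depend on choosing between them.

I'd write that conclusion up with no added controls, and read the ratios for SMC4 and the other condensin subunits from the same dataset to see how far the dependence extends.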